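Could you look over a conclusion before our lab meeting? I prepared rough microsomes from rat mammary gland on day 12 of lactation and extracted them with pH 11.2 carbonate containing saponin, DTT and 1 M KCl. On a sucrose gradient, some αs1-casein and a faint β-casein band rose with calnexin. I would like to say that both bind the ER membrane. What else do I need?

You need a more complete extraction. Even with those additives, carbonate leaves some luminal protein in casein-filled microsomes. Part of it floats, so your β-casein could simply be leftover contents.

Take 100 µg of fresh microsomal protein and dilute it five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. This opens the vesicles and disperses casein micelles together. Incubate for 30 minutes at 4°C with protease inhibitors, spin at 110,000 g for one hour and save the supernatant. Wash the pellet in 10 mM HEPES pH 7.4 and repellet. Bring it to 2 ml at 60% sucrose, overlay with 2 ml of 40% and 0.5 ml of 10%, and spin at 35,000 g for 15 hours.

Blot everything beside an unpermeabilised control. Essentially all protein disulfide isomerase, a soluble luminal marker, should be released. Expect some αs1-casein to float with calnexin and β-casein to be undetectable there. The buffer's advantage rests on qualitative blots, so probe your carbonate fractions for the isomerase too.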